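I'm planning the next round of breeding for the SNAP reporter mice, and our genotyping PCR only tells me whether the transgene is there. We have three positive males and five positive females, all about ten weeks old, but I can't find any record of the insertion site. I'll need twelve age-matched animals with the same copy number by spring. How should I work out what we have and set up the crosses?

I'd measure copy number in all eight by droplet digital PCR, then breed one male to wild-type females and use his hemizygous offspring. You don't need the insertion site for that. Avoid crossing positives together, which mixes zygosities and could make a disrupted gene homozygous.

Send ear DNA for a SNAP assay against a two-copy reference such as Tfrc. TaqMan qPCR is a cheaper alternative, though it resolves high copy numbers poorly. An animal with double the others' value may be homozygous or carry a second insertion, and the outcross helps distinguish these. About 50% positive pups suggests one hemizygous site, 75% suggests two unlinked sites, and 100% suggests homozygosity. Allow around twenty pups per male, and check their copy numbers too, since ratios alone are noisy.

Start all three males now, each with two wild-type females of the same background. You'll have results in six to seven weeks. Choose a sire whose positive pups share one copy number and label uniformly with SNAP ligand in blood, because arrays can be silenced. If every male segregates multiple insertions, breed on from a well-expressing pup with a single site, which adds about three months. Keep a couple of the positive females breeding with wild types as insurance.

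For the cohort, allow about twelve weeks from pairing to eight-week-old mice. At six pups per litter and half positive, six litters give roughly eighteen carriers, a sensible margin for twelve. Double that if you need one sex. Rotate pairs of females through the sire's cage weekly to keep births within about three weeks, or use several males if they prove equivalent. If time is short, matching pups from the test litters can be your cohort.

Meanwhile, ask whoever made the line, since a Rosa26 knock-in would need only a standard zygosity PCR. If it's a random insertion you'll keep for years, targeted locus amplification can map it so you can design your own.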